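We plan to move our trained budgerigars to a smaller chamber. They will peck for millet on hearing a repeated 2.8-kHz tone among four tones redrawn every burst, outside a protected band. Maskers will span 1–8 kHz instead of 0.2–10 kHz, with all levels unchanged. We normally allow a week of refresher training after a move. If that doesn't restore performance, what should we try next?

The move also concentrates the irrelevant sounds around the relevant one. That can turn an easy discrimination into a hard one with little extra energy nearby, probably by weakening the target's distinctness. Your birds might remember the task perfectly and yet be dropped as poor learners.

In humans, narrowing such a masker to three octaves around the signal can cost roughly 20 dB, even with the protected band preserved. For budgerigars this is only a suspicion, so test it before extending training. Using a speaker that covers both ranges, interleave them in the same birds and chamber, with 20 dB of extra signal range available. Add a reference with tones within a third of an octave of the signal, matching count, level and timing. If narrowing is responsible, broad-range performance should recover while narrow-range thresholds approach the reference. In that case, reset signal levels bird by bird.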